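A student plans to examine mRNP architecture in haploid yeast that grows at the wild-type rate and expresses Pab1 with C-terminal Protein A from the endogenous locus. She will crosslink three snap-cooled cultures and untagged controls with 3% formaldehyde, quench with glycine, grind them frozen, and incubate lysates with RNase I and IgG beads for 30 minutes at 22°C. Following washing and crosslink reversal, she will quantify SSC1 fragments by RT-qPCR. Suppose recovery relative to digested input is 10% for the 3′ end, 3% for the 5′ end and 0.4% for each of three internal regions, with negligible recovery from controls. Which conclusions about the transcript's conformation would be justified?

The useful comparison is between the 5′ end and the internal regions. Normalising each to digested input largely cancels differences in PCR efficiency and nuclease survival, while the untagged controls exclude bead binding. Incomplete digestion could leave the 5′ end tethered to the tail, but it would recover the intervening RNA at least as well, so it cannot explain a 7.5-fold excess over all three internal sites.

The tag might weaken end-to-end contacts, which untagged controls would not reveal. However, Pab1 binds eIF4G through its RRM region, away from the C-terminus, and normal growth argues against gross impairment. Any interference would also reduce the enrichment she sees.

What does not cancel is capture efficiency between the ends. Pab1 sits directly beside the 3′ fragment, whereas recovering the 5′ fragment probably requires several contacts to survive. The 3% to 10% ratio therefore does not mean that 30% of transcripts are looped.

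She can conclude that the 5′ end of SSC1 preferentially associates with Pab1-containing complexes, supporting a closed loop in at least some transcripts. The data do not establish how many are looped, how long loops last or which proteins bridge them.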